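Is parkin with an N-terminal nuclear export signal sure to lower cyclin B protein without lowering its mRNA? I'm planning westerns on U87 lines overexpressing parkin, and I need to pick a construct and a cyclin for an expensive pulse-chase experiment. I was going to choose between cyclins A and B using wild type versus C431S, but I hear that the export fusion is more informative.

Yes, in U87 cells that is its known behavior. It represses neither cyclin transcript and still lowers cyclin B protein, but not cyclin A. C431S cannot make your choice, since it restores both proteins while also impairing repression of both genes.

Express the fusion stably by lentivirus, confirm its cytosolic shift, and measure mRNA beside your westerns. It is much less abundant than wild type, so titrate wild type to match before attributing differences to location. Then spend the pulse-chase on cyclin B, adding a ubiquitination assay to establish whether the decrease is degradation.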